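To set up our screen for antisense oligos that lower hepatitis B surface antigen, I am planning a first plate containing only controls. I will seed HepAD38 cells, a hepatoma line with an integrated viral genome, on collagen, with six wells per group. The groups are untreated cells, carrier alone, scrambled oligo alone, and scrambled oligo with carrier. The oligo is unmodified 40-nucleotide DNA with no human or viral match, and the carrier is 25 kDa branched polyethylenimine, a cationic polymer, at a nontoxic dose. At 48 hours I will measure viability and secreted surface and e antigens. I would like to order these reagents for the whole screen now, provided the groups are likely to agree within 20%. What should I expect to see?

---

With no human or viral match, the oligo should have no meaningful antisense effect. Its length gives me pause, because nucleic acid polymers of about forty nucleotides can block surface antigen secretion regardless of sequence. That activity normally relies on a phosphorothioate backbone, however. Naked, unmodified DNA is degraded in serum and enters cells poorly, so the oligo alone should resemble untreated cells.

Polyethylenimine could lower both antigens by killing cells, but the dose is nontoxic and viability is being measured. Noise is also manageable: if wells vary by 10%, six per group gives a standard error of about 6% on a difference, comfortably inside 20%.

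The combination is harder to dismiss, since I cannot predict it by adding two inactive treatments. The polymer condenses DNA into charged nanoparticles, protects it from nucleases and carries it into cells, disturbing endosomes along the way. This is therefore the only group in which much intact forty-nucleotide DNA gets inside, which removes part of my reason for thinking it harmless. The particles could alter the membrane trafficking needed for antigen release while leaving viability normal. Innate DNA sensing seems a less likely contributor, as it is weak in HepG2-derived cells.

Such suppression would look just like a screening hit, and every candidate would be delivered in the same kind of particle. A large background reduction would also leave less room to detect true knockdown. The e antigen reading cannot settle specificity, because the viral transcripts overlap and a real antisense hit can lower both antigens too.

I expect untreated cells, carrier alone and oligo alone to agree, but see a substantial risk that scrambled oligo with carrier lowers surface antigen, and possibly e antigen, by more than 20% in healthy cells. I am unsure of the size and mechanism, but would not count on four matching groups. Buy enough for this plate only, and let that fourth group decide the full order.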